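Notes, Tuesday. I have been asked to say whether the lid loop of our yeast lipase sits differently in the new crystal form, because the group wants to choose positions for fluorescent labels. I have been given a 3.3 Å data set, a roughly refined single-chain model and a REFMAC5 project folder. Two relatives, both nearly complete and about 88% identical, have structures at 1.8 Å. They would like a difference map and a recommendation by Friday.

First I must put MAKE HYDROGEN NO into the refinement script, because any verdict on the lid rests on the model that phases my map. My instinct is to keep riding hydrogens, as they bring steric information without extra parameters. Past 3 Å, though, REFMAC5 usually returns an R free about half a point higher with them. That is unexplained and says nothing about clashscore, so if clashes trouble me I will try both settings.

I will also resist turning the X-ray weight down by hand, since the automatic choice is usually better.

The relatives can help, but I don't want simply to inherit their lid. I will give the model 40 cycles under ProSMART restraints, without jelly-body, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Then I will drop those restraints and run 20 jelly-body cycles at sigma 0.01, letting our data pull it back where they disagree.

Only after checking the Ramachandran plot will I read the difference density around the lid and suggest labelling positions.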